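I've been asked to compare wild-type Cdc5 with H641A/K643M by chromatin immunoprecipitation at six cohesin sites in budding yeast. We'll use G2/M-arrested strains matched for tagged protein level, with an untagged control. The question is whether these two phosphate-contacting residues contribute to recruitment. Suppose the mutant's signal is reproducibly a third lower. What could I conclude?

The usual worry is that there is simply less mutant protein, but the strains are matched for that.

What catches my eye is a small disabling change followed by plenty of signal. Weakened proteins often keep working, and that misleads whenever someone treats them as a zero. This very allele retains roughly 50–70% of the signal, whereas altering the peptide-binding cleft with W517F/V518A/L530A removes nearly all of it. Reading the remainder as docking-independent would therefore be wrong.

But does my question need a zero? I'm asking only whether these residues contribute. Leftover docking can shrink the gap between mutant and wild type, but it cannot create one.

I'll run the strains as planned, with no extra allele, and subtract the untagged background. Given that drop, I'll report that the phosphate pincer is needed for full recruitment to these sites.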